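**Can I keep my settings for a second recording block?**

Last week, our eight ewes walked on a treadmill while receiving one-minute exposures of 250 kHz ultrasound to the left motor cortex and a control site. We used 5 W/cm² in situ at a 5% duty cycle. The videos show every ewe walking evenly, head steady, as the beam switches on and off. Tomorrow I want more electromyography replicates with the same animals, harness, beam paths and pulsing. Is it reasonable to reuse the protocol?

**Best answer:** Yes, you can reuse it as it stands.

Carrying settings forward causes trouble when they were established under anesthesia and are then applied to awake animals. Sheep can toss their heads or move abruptly at intensities that produce neither meaningful heating nor damage. In that situation, you would try short exposures in each animal and turn the output down until the reactions stopped.

Your videos already show these particular ewes awake and undisturbed during the exact exposure you intend to repeat. You therefore have no reason to search for new intensities or cut the present one.

Run the on-target, off-target and no-ultrasound sessions in random order, and keep filming so that you can remove stumbles and other unrelated movement. Record from both sides, average the rectified signal in 30-second segments, and express each as a percentage change from baseline. Since you are targeting the left cortex, look for a small dip on the right that recovers afterward and does not appear in the controls.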